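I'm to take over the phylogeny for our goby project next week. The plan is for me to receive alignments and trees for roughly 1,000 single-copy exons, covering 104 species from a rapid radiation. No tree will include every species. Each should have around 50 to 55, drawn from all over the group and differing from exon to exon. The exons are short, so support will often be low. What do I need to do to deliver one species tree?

My default for noisy trees from a fast radiation is hybrid weighted ASTRAL. Does it matter that every tree is incomplete?

The trouble I remember comes at 80% random absence, where that program slips behind unweighted ASTRAL-III in simulations, and nobody knows why. If I were down to twenty or so gobies per exon, I'd run Asteroid and unweighted ASTER as well as ASTRAL-III, since even ASTRAL-III can go wrong on the thinnest data.

But about 52 of 104 is half missing, and the gaps don't follow clades. That puts me inside the 20–60% band where the weighted version is the more accurate of the two. Switching would only give up that advantage.

So I'll leave low-support branches uncollapsed, get aBayes values from IQ-TREE, and pool the annotated trees. Then I'll run `astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`. Those options already turn each support s into (3s − 1)/2, so the values go in untouched. I'll root that tree and hand it over.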